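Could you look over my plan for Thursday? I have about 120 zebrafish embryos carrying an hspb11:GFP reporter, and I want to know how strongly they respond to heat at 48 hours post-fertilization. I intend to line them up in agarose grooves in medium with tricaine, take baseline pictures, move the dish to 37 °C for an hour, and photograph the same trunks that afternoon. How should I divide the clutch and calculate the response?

After mild heating, hspb11 reporter fluorescence appears to reflect how hard the muscles have worked. Warmth makes embryos hyperactive, and tricaine prevents that. A routine dose during the heating hour alone can therefore leave heated embryos as dim as controls.

Skip the anesthetized baseline pictures, and divide the clutch into four groups of 20–30:

1. Heat one group for an hour at 37 °C in plain medium, checking that movement increases.
2. Leave another in plain medium at rearing temperature.
3. Heat a third in about 640 μM tricaine, then wash it out.
4. Give the fourth the same tricaine exposure without heat.

Four to five hours later, immobilize everything and measure trunk fluorescence in one orientation. Divide the heated mean by the unheated mean within each medium. The plain-medium ratio is your answer and should exceed one. The tricaine ratio should stay near one.

The activity explanation rests on limited evidence, and tricaine could have other effects. If you want to claim that mechanism, also paralyze embryos by an independent means.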